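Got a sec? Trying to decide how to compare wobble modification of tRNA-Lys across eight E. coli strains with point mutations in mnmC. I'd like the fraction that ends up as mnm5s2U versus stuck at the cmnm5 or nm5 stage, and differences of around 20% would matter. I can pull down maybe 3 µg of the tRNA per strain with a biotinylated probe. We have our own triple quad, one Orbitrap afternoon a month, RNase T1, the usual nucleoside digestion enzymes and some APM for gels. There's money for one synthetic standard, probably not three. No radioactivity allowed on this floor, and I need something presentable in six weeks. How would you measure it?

I'd measure nucleosides on the triple quad and buy the mnm5s2U standard. Digest about 0.5 µg per sample from three independent cultures, including wild type and an mnmC deletion. Monitor m/z 304 to 172 for mnm5s2U, 348 to 216 for cmnm5s2U and 290 to 158 for nm5s2U, normalizing to t6A. That should resolve 20% differences if replicate variation stays below about 7%.

Raw areas aren't fractions, so use one Orbitrap afternoon for RNase T1 digests of wild type, the deletion and an nm5-rich mutant. The anticodon fragments should ionize similarly, giving approximate fractions from which to derive nucleoside response factors. Book next month's slot as backup.

Skip APM, since all three forms contain sulfur. Pilot the wild type and deletion this week, checking pull-down purity. Benzonase, venom phosphodiesterase and phosphatase can leave mnm5s2U partly as a dinucleotide (m/z 610.1) and an unidentified +154 Da product (about 458.1), so scan for both and the intermediates' possible equivalents. If they're substantial, compare all strains by T1 instead.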